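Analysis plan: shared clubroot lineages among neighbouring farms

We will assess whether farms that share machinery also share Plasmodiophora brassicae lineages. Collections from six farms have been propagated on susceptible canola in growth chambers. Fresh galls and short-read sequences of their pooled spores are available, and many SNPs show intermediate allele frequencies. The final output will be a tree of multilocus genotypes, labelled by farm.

A consensus from pooled spores could join alleles from different genotypes into a lineage that does not exist. We will therefore build the tree from several isolates per gall, each founded by all the spores in one host cell. These are usually nearly pure, while single-spore inoculations would mostly fail.

Mature tissue will be digested for 90 minutes in protoplast buffer containing 1% cellulase and 0.5% pectolyase. Unbroken cells lacking internal walls will be individually washed free of external spores. Each will be gently bead-vortexed for about 12 minutes in 100 µL of water and applied to three six-day-old susceptible seedlings, for harvest at five weeks.

Because experience with this procedure is limited, every isolate must qualify. Parents and isolates will be sequenced to at least 40× and filtered identically, with minimum depth 10 and minimum minor-allele frequency 5%. Heterogeneity will equal mixed SNPs divided by all called SNPs. Isolates exceeding about 1% will be re-isolated.

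Pairwise SNP distances among accepted isolates will define the tree. Failure to recover a lineage will not be treated as proof of its absence from a farm.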